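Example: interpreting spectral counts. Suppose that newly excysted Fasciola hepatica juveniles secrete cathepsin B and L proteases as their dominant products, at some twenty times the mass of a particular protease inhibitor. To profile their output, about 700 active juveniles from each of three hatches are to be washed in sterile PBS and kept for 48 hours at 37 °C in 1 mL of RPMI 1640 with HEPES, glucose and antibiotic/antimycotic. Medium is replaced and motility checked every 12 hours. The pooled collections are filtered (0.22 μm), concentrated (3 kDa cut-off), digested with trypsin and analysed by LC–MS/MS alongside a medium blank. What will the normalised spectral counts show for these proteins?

Your comparison is between different proteins in one digest, so shared losses cancel but protein-specific ones do not. Small inhibitors can be lost during concentration, and active cathepsins can nick themselves and their neighbours during each 12-hour collection. However, a 3 kDa membrane should retain even a small intact inhibitor, and near-neutral medium limits autolysis. Reversing the ranking would require a roughly twentyfold bias against the cathepsins, which is unlikely with proper denaturation, reduction and alkylation.

The counting itself matters more for the exact ratio. Proteins yield different numbers of detectable peptides, abundant ones tend to saturate, and cathepsin paralogues share peptides. If you normalise by length, the result also approximates molar abundance. As a rough example, twenty times the mass of a 35 kDa protease over a 10 kDa inhibitor is only about six times the molecules. The medium blank corrects none of this.

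You should see cathepsins B and L together dominating the normalised counts in all three hatches, with the inhibitor well below them and possibly represented by only a few spectra. Trust that ranking, summing the cathepsins by family, but don't expect exactly 20:1. The gap will probably be smaller, and measuring it accurately would need labelled peptide standards.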